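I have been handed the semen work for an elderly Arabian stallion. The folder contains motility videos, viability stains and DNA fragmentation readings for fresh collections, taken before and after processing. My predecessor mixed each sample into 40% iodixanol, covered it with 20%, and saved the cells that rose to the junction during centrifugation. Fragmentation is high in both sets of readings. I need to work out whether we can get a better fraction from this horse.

Readings like these arise because damaged and intact sperm both rise through 40% iodixanol and end up together. I need the density that divides them, about 1.163 g/ml, or 30%.

I will combine extended semen with an equal volume of 60% stock and sandwich it between 40% below and 20% above, using 2 ml of each. After 20 minutes at 1,000 × g, I will take the 20%/30% band. Dead and fragmented cells should sink onto the cushion. Since the supporting evidence is slim, I will assay both bands to confirm it.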